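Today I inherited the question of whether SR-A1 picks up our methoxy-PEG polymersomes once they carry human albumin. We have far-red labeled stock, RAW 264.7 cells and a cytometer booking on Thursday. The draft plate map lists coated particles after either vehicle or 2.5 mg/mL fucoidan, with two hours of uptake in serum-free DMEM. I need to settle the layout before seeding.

I must add naked polymersomes under both treatments. At this dose, I expect fucoidan to increase their uptake, and that same push could obscure inhibition of the albumin-bearing ones. There's no established correction to borrow. After removing cell-only background, I'll calculate R = fucoidan median / vehicle median for each form in every biological replicate, then test the coating-by-fucoidan interaction on logged values. Given a naked R above one, a coated R below one supports recognition, one near unity may hide blockade, and an equally raised one gives no evidence of recognition.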